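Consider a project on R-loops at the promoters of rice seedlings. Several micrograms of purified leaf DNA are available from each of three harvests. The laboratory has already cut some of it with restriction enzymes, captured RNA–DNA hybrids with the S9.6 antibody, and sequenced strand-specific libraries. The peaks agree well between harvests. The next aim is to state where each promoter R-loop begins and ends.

The existing libraries locate the R-loops but cannot delimit them. The antibody retrieves a whole restriction fragment, so peaks are too wide and most of their edges mark restriction sites. Boundary mapping requires an enzyme that cuts according to structure and also spares the hybrid.

Use mung bean nuclease. It removes the displaced strand and cleaves the hybrid–duplex junction, leaving hybrids largely intact. S1 nuclease may seem interchangeable, or even preferable because it cuts readily opposite nicks, but it tends to shift boundaries and give less faithful strand-specific maps. A brief S1 digest is not a dependable remedy.

1. Incubate the DNA with 5 U of mung bean nuclease in 100 µl overnight at 37 °C. This dose applies to TaKaRa enzyme and Arabidopsis DNA. For a different supplier or DNA load, titrate around 5 U, seeking sharper edges without loss of known peaks.
2. Extract with phenol-chloroform.
3. Sonicate to about 250 bp.
4. Immunoprecipitate with S9.6, prepare a single-stranded DNA library, and sequence it.
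5. Call boundaries where read starts pile up, since sonication also contributes scattered ends.

Three controls support the map. RNase H pretreatment should abolish the signal. A parallel restriction library should show the same loci and strands, while the nuclease peaks should usually be shorter and have far fewer edges within 5 bp of restriction sites. Finally, digest 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, then immunoprecipitate and sequence it. Reads should begin at its known junction.

Interpret the coordinates as averages across cells. Evidence for near-single-nucleotide accuracy is limited to one synthetic substrate, and the restriction comparison shares any bias of S9.6. S1 might succeed under other conditions, but would first have to pass these controls.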